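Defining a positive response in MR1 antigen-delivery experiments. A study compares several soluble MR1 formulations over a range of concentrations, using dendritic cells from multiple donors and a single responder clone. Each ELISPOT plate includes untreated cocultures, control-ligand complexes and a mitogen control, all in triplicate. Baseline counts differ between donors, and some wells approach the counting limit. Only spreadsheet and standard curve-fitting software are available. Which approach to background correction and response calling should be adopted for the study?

Subtract each donor's mean untreated count on the same plate, and plot the control-ligand complexes as their own curves as a specificity check. With dendritic cells, MR1/6-FP can itself stimulate at the highest concentrations, so subtracting it could distort the plateau. Keep negative values for fitting.

Fix the rule beforehand. A reasonable positive is at least twice background, at least 10 spots above it, and more than three background standard deviations above it. To call it ligand-specific, require the same twofold margin over concentration-matched control ligand, with confirmation at an adjacent dose or in a repeat. Report any dose at which the control leaves background.

Wells near the counting limit can be called positive, but exclude them from fits and repeat with fewer clone cells if they hide the plateau.

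Fit four-parameter curves per donor and compare log EC50s, paired by donor. Where plateaus are missing, compare the concentration giving a fixed response, such as 50 net spots.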